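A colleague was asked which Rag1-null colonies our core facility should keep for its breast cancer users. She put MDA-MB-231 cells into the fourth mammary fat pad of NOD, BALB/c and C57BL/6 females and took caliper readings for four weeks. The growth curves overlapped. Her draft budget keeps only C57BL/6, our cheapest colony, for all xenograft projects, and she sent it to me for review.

Whether a host difference shows depends on where the tumor grows. This line can grow alike across strains in the fat pad yet much better in NOD than C57BL/6 under the skin. Conversely, a stromal gene's effect may appear only in the fat pad. Her curves therefore speak only for that site, dose and period. The evidence for masking is narrow, so before closing colonies she should randomize females of each strain to flank or fat pad, test the strain-by-site interaction on log volume, and report each site's strain ratios with confidence intervals.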